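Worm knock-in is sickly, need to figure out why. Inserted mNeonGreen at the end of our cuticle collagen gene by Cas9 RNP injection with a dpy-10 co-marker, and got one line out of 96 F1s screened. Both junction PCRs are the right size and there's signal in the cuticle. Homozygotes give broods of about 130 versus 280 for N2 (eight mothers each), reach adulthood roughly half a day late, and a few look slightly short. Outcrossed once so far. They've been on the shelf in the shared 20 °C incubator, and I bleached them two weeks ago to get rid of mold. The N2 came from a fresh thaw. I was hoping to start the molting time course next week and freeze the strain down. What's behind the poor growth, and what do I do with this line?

Most likely the tag impairs collagen processing or assembly, which can happen despite cuticle signal. Next comes a background mutation, especially a leftover dpy-10 allele, then an error within the insert. Bleaching two weeks ago wouldn't explain it.

Freeze the line now, but postpone the time course, since the delay would confound molt timing.

- Sequence dpy-10 and the whole insert, including both junctions.
- Outcross three more times, comparing tagged homozygotes with untagged siblings. If the defect separates from the tag, refreeze and use the clean line.
- If it follows the tag, make two or more independent lines with mNeonGreen just downstream of the N-terminal furin site, or use a small epitope.

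If you only need molt timing, an mlt-10 reporter strain would get you started sooner.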